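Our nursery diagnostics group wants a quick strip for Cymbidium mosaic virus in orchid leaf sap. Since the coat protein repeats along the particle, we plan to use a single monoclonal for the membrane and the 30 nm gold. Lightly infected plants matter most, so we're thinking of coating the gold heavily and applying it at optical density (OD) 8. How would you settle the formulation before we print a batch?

Don't commit to the heavy dose yet. With one clone capturing and detecting, lumpy skin disease virus strips get fainter as conjugate or antibody loading increases, despite a multivalent target. The picture is mixed across labs, and one such Salmonella assay improves until background limits it at OD 4–6. Neither predicts your orchid test, so start as follows.

First, look for a second antibody against a separate epitope. If the pair leaves healthy sap blank, use it, and put it through the same steps as you would the single clone.

Find the least antibody that protects your gold from salt, then prepare conjugates at 0.5, 1, 1.5 and 2 times that amount. Inspect their spectra, because the lightest coating may aggregate. Run each at OD 0.5, 1, 2, 4 and 8, with an identical volume on every strip. Test all twenty combinations in duplicate on healthy sap and weakly positive sap.

Choose the darkest line whose healthy control stays clear, confirm it on serial dilutions of positive sap, and print the batch with that formulation.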